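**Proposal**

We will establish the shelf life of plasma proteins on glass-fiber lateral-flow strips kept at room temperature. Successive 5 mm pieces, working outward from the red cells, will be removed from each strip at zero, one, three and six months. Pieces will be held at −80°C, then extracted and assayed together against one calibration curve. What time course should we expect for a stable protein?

**Review**

Calibration drift over six months is not an issue, because everything is assayed together.

My concern is that each date samples a new place. When the material representing a whole changes systematically, its differences become part of the trend. Pooled lung-function references probably suffer from this: their ancestry mix varies with age, which would distort the apparent rate of aging.

Here distance is tied to storage time. Fresh strips already show an unexplained gradient, with the first 5 mm yielding nearly twice as much protein per area as the rest. If your device behaves similarly, a perfectly stable protein will seem to lose about a third in one month and half by six. You would set a needlessly short shelf life.

Please assign separate triplicate strips from the same blood to each date. Confirm the gradient, discard the first 5 mm, and always extract 5 to 20 mm as a single piece. Correct strip-wide offsets against total protein within each triplicate only, since correcting across dates could conceal real losses.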